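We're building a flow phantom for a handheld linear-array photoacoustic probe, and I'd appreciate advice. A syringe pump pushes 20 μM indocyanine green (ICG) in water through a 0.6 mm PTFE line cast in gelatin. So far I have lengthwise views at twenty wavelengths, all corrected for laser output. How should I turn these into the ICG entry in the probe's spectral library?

Rotate the probe to look across the line before saving anything. ICG can collect on PTFE and probably aggregates there, so your entry could peak some 20 nm too red, with its bands too similar in height, despite the output correction. The size under flow is uncertain and needs measuring.

Cast matching lines at equal depth for ICG, water, copper sulfate and nickel sulfate. Equalize the absorbers' peak absorbances, take their cuvette spectra, and scan everything together.

Your array may show a ring only as upper and lower arcs. Arcs for ICG beside filled salt lines point to adsorption. If all three show arcs, suspect the probe's bandwidth or reconstruction and lean on the spectra.

Average each line including its wall, remove background, and multiply at every wavelength by copper's absorbance-to-signal ratio. When nickel then agrees with its cuvette but ICG disagrees, look to the dye and line.

In that case, test different tubing. Save an entry only once its cross-section fills like the standards and its curve follows the cuvette's.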